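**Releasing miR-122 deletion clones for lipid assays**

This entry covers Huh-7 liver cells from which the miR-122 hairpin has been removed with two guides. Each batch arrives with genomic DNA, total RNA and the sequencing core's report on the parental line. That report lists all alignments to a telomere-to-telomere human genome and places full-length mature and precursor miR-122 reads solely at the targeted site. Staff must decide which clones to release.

Mature microRNA signal pools every locus producing that sequence. For miR-1275 and miR-4466, candidates include ribosomal repeats largely absent from older assemblies, although support for mature output is mixed and needs checking in each line.

1. Accept the miR-122 annotation, because the report already shows a single source in a complete assembly.
2. Sequence the deletion, because an intact allele would keep producing RNA.
3. Run routine RT-qPCR beside parental RNA and a blank to verify loss.
4. Release clones that pass both checks, since no further source mapping is needed.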